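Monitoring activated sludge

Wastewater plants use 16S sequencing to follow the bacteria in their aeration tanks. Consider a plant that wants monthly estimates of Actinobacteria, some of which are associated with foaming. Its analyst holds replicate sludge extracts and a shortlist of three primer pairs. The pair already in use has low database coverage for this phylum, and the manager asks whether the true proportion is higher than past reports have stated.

The true proportion could be higher or lower. Coverage describes a reference collection, whereas the reads record a contest among the templates in this sludge. A group's starting share is multiplied by its own fold amplification and divided by the community's abundance-weighted average. Imperfectly matched Actinobacteria can thus come out ahead, and scaling their reads upward for missing coverage would then enlarge the error.

Begin by evaluating the shortlist against an up-to-date database in two ways, with total mismatches and with PrimerProspector's weighted scores. Record the gaps as predictions to be tested. Then sequence the replicate extracts with every pair, using the plant's routine reagents and cycling program.

The most important work is an independent measurement of the same DNA. Run qPCR for Actinobacteria, any other flagged taxa, the dominant groups, and all bacteria. Calibrate with plasmid standards, verify efficiencies and melting curves, and use two all-bacteria assays if possible. For every group, calculate:

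Bias ratio = read share / (group copies / total bacterial copies).

A ratio of two suggests a twofold excess, and a ratio of one half suggests a twofold deficit. Take both equally seriously when they exceed replicate scatter, remembering that one group's excess lowers the remaining shares. Also compute the rank correlation between methods across groups, and check which primer score better reflects the sequencing. The simple mismatch total may be the closer guide.

Identify the taxa in each amplicon size peak before discarding any, since short products can be real. Adopt the pair offering the best balance of qPCR agreement, richness at matched depth, consistent replicates, and few organelle sequences.

Support for this approach comes from limited soil work, so its size in sludge must be measured locally. Stringent annealing and 3′ mismatches may still produce real deficits. Before revising past reports, check major discrepancies with shotgun data or a mock community, because qPCR primers have preferences of their own.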